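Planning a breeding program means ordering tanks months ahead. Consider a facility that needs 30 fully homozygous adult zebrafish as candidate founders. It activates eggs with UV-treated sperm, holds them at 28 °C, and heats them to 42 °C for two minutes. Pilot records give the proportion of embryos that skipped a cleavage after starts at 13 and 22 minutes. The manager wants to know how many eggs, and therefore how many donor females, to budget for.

The usual calculation takes the time with the most stalls and divides the target by that stall rate. It badly underestimates the eggs required, because around two thirds of cleanly stalled embryos may be abnormal or dead within a day. It may also select a damaging time. Health depends on the stage heated, and tolerance is greatest for about two minutes between pronuclear fusion and first prophase. This falls near 18 minutes, between the pilot times. Settle the timing before the budget.

1. Fertilize in vitro and hold at 28 °C. Fix unheated samples every two minutes from 10 to 30 minutes, and stain DNA, α-tubulin and γ-tubulin to see when fusion finishes.
2. Split several clutches among starts two minutes apart around that stage, using 18 minutes as the default and including both pilot times. Transfer embryos in mesh-bottomed tubes. Interpolating between the pilot results cannot reveal the peak.
3. Select embryos one division behind controls at 35–45 and 50–60 minutes. Retain both one-cell and two-cell stalls, and remove any with irregular cleavage or acellular patches. Call the retained fraction s.
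4. Record the fraction of these that look normal at one day, n, and the fraction of normal embryos with inflated swim bladders at five to seven days, b.
5. Confirm 50 chromosomes in sample spreads and the absence of a paternal marker.
6. Raise the larvae and record the fraction reaching adulthood, a. Until this is known, allow for losing three quarters or more.
7. Choose the time with the best overall yield and calculate eggs needed = 30/(s × n × b × a). Divide by usable eggs per female, and add a margin for differences between clutches.

The evidence for healthier larvae at 18 minutes is modest, and it establishes neither more larvae per egg nor better adult survival. Base the final order on the facility's own fractions.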